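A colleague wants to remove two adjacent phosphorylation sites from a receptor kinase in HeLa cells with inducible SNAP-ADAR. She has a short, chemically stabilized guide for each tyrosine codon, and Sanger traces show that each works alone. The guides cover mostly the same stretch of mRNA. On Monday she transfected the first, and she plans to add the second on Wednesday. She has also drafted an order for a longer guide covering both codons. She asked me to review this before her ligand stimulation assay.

I would hold the order and start a plate with both existing guides in one transfection mix. Her schedule assumes that a stabilized guide stays on the transcript and shuts out its neighbor. However, resisting nucleases does not mean staying bound. These guides appear to bind, edit and leave, and the edit remains when the next guide arrives. Waiting two days probably gains nothing, and the first edit may be fading by the assay.

She should proceed as follows.

1. Induce the editor 24 hours ahead and keep it induced.
2. Reverse-transfect 50,000 cells per 96-well with both guides at their validated doses. A reasonable start is 2 pmol each in 150 µL. Avoid piling on more, because the guides attach covalently to one limited enzyme pool.
3. In parallel, give each guide without its neighbor, matching the total dose with a non-overlapping guide that also recruits the enzyme.
4. Extract RNA, sequester leftover guides with complementary DNA, then reverse-transcribe, amplify and sequence. Calculate G/(A+G) from the peak heights at each site.
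5. Compare the yields. Only a loss specific to the overlapping pair makes staggering or redesign worth trying. If editing falls below the usual single-guide level with any partner, suspect limiting enzyme or delivery and titrate the dose.
6. For the signaling assay, deliver both guides again at 48 hours and stimulate at about 72 hours. This timing comes from single-guide work, so adjust it to the receptor's turnover.

If she needs to know how often both edits share a transcript, she should sequence individual amplicons, since bulk traces only set bounds on that fraction.

Direct evidence for overlapping guides is thin, and brief binding is an inference. One mix is the simplest supported start rather than a proven optimum, and step 3 will tell her whether it suits her pair.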